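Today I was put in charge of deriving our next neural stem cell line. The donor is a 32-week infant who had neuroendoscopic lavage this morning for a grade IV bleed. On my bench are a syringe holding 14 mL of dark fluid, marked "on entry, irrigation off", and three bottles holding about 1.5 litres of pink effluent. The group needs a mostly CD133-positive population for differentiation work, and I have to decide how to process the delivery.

My instinct is to harvest the bottles, since flushing might have loosened fresh cells. But I need a high proportion of stem cells, and volume does not promise that. Effluent cultures tend to be only around one quarter CD133-positive by the third passage, whereas undiluted cerebrospinal fluid usually gives over half. I cannot count on the medium to even things out, so the line will come from the syringe, with no effluent added.

I will spin it now for 10 minutes at 370 × g and leave the erythrocytes in. The pellet goes onto poly-L-ornithine/laminin in DMEM/F12 containing N2, B27, nonessential amino acids and antibiotics, supplemented with 20 ng/mL EGF, 20 ng/mL FGF2, 10 ng/mL LIF and 2 µg/mL heparin. Tomorrow or the day after, I will feed it and look for small aggregates.

Support for this choice is still thin, so one bottle gets its own flask, and I will stain both cultures for CD133 and CD45 at passage 3. If we need greater purity, I can sort magnetically for CD133 after expansion.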